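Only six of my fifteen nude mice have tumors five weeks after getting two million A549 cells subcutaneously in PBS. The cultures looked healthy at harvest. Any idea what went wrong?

My best bet is too few cells without matrix, since A549 can establish slowly and unevenly in PBS alone. In order, I'd address these:

1. Give five million cells in 100 µL of cold 1:1 PBS and Matrigel, using mice aged six to eight weeks.
2. Cells may have deteriorated or settled while waiting. Harvest subconfluent, keep on ice, remix before each syringe and inject within 30 minutes. Failures clustered in the last cages would point here.
3. The inoculum may have leaked. Tunnel about a centimeter, check for a bleb and pause before withdrawing.

Watch the negatives another two or three weeks, as some may still appear. Test for mycoplasma before repeating, and switch to NSGs if take stays poor with Matrigel.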